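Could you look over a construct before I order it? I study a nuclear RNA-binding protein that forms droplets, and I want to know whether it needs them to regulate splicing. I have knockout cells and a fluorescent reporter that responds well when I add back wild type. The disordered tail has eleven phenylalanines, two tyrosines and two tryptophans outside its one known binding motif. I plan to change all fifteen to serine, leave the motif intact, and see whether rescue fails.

Your fifteen substitutions span three aromatic types, and the rarer ones may have other jobs. In TDP43, sparing the conserved helix does not protect splicing, because two flanking tryptophans support exon skipping although droplets form without them. Changing only its phenylalanines to serine blocks condensation and largely preserves splicing.

Start with your eleven phenylalanines, widening the substitution only if droplets persist. Mutate the rarer types separately, and compare everything at matched expression. One noncondensing mutant that rescues argues against a requirement for droplets, whereas failure alone is ambiguous.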